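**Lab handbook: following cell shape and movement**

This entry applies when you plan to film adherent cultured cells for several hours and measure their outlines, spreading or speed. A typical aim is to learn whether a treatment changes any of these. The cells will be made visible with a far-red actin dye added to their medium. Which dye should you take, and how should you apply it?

The cells stay alive in the dye, so its effects enter your measurements. In HeLa cells, SiR-actin causes blebbing and aggregates even at 100 nM, and slows migration at 500 nM.

1. Choose SiR-XActin, because it largely avoids these effects.
2. Omit verapamil, which hastens blebbing with SiR-actin and is unnecessary here.
3. Add 500 nM, or 1 µM for division or long movies, about two hours ahead so that labelling develops.
4. Image near 652 nm excitation without washing, keeping the probe in any fresh medium because it binds weakly.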